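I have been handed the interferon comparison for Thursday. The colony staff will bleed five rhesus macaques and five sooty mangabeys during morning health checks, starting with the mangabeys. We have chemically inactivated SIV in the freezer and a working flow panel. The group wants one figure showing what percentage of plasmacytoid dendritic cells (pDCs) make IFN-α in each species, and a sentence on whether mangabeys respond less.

The stain only sees cytokine still inside the cell, so my main decision is when to stop secretion. Induction is already strong at 2 hours in both species, but mangabeys wind down while macaques keep going. If I let the response develop for 8 hours first, I could make a short burst look like no response. Brefeldin A therefore goes in at 2 hours.

The bleeding order also matters. Mangabey tubes would wait longest, and a few hours reportedly costs their pDCs much of their responsiveness. I will collect tubes as they are drawn.

My bench plan is as follows.

1. I isolate mononuclear cells at once, keeping the interval from draw to stimulation equal across species.
2. I preincubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. I set up virus at 3 µg/mL, unstimulated and microvesicle controls, and 10 µM CL097.
4. Two hours after each stimulation, I add brefeldin A to 10 µg/mL.
5. At 18 hours, I harvest, stain and score IFN-α in live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

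Background should stay under 2%, and CL097 should turn about half the pDCs positive. With virus I expect around two thirds in macaques and two fifths in mangabeys, with wide variation among mangabeys.

The evidence on block timing and processing delay is limited, so I will use spare cells to compare 2-, 4- and 8-hour blocks, and deliberately hold back one blood aliquot. I will not block before 2 hours, which is unvalidated.

Before writing "deficient," I also need IFN-α mRNA from unblocked wells at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression with stimulus divided by that without. Strong early mRNA with weak staining would send me back to the block time. My summary will state size and duration separately.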